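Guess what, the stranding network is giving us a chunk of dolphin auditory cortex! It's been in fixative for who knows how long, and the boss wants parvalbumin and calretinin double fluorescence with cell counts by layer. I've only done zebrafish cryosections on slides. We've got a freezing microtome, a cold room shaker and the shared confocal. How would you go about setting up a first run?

What a lucky find! I'd pilot a few free-floating sections, since overfixation and autofluorescence will be your main obstacles. Rinse a 5 to 10 mm block in PBS for two days, sink it in 30% sucrose, and cut at 40 to 50 µm perpendicular to the pia. Collect ordered series, moving sections with a paintbrush, and store spares in cryoprotectant at minus 20°C.

To reduce autofluorescence, first leave sections in PBS under a culture hood's ultraviolet lamp for 18 to 24 hours. Compare no retrieval, pH 6 citrate and pH 9 Tris-EDTA, heating for 30 minutes at 80°C. Block for an hour in 5% donkey serum with 0.3% Triton. Try mouse anti-parvalbumin and rabbit anti-calretinin around 1:1000 for 72 hours on the cold shaker. Give half the sections another 72 hours in fresh primary, since one round can leave deep cells unlabeled in long-fixed brain. This is a human tissue method, so check whether it improves labeling midway through your sections. Wash three times for 15 minutes, then give cross-adsorbed red and far-red secondaries at 1:500 with DAPI for three hours. Quench remaining lipofuscin with 0.1% Sudan Black in 70% ethanol, checking for added far-red background. Include a no-primary section and, ideally, mouse cortex as a positive control.

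Tile confocal stacks at 20x from pia to white matter, and draw layers from adjacent Nissl sections. Expect a thick layer I, a dense layer II and no clear layer IV.

Parvalbumin cells tend to be sparse relative to calretinin cells in dolphin cortex, so low counts may be real. Ask for some cerebellum too, as a control with matching fixation. If fluorescence stays weak, try a third round of primary or use DAB on adjacent sections.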